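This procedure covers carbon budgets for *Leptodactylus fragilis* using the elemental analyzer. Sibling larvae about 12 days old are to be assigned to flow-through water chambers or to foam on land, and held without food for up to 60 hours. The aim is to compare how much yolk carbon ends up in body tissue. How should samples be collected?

1. Photograph both groups from below before drying, scoring yolk and other gut contents separately. Within two days in apparently clean water, guts fill with brown material, while land siblings retain yolk. The larvae probably swallow something, and total carbon cannot reveal its source.
2. Sample at transfer and at matched ages within 48 hours, to catch larvae before this happens.
3. Calculate conversion only from samples preceding non-yolk contents, because feeding would inflate it. Otherwise, report the size difference, naming yolk use and incidental feeding as possible contributors.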